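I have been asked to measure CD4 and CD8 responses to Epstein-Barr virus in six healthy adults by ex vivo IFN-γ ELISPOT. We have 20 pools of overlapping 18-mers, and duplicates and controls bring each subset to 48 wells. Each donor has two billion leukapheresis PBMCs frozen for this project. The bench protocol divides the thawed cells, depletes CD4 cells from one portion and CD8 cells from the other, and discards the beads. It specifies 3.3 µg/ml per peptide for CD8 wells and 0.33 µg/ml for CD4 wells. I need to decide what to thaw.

I will thaw enough for two full depletions and follow the protocol as written. At 500,000 starting PBMCs per well, 48 wells take 24 million cells, so both subsets take 48 million. Thawing about 80 million per donor should cover recovery losses and flow cytometry.

Dividing the sample becomes a problem when blood is scarce, since each depletion throws away cells that the other assay could use. With a small draw, I would do one anti-CD8 separation, plate the CD8 cells on their beads, and use the unbound cells for the CD4 assay. That gives comparable counts from half the blood. These donors each have two billion cells banked, however, and I need about 4% of them. Saving cells would not add a single pool or replicate to my plan, and changing formats would mean extra validation.

The listed doses already suit 18-mers, with tenfold less for CD4 wells. I will check that depletion exceeds 95%, incubate for 24 hours, and report spots per 500,000 starting PBMCs.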